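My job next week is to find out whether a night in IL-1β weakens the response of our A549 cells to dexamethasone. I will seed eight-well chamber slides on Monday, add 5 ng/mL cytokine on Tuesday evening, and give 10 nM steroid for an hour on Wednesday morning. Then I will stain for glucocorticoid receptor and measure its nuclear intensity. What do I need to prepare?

Wednesday's medium needs IL-1β too. If I replace the overnight medium with dexamethasone alone, I should expect no clear fall in nuclear receptor, even with perfectly active cytokine. Detectable inhibition takes both the earlier exposure and continued exposure during the challenge.

With both, 100 × treated nuclear intensity / steroid-only nuclear intensity should come to about 70. The steroid-only chambers will get the same medium changes without cytokine.

I will reserve enough IL-1β for two additions, pretreat for 16 hours, and make up the treated chambers' 10 nM dexamethasone in medium containing 5 ng/mL IL-1β.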